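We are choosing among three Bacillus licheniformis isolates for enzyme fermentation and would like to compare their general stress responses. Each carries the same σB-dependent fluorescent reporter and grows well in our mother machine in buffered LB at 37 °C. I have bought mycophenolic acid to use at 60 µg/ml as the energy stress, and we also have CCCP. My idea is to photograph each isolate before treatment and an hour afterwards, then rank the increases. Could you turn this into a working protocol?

The most important change is to replace the one-hour photograph with a long time course. In B. subtilis, your dose of mycophenolic acid (MPA) takes about 190 minutes to give half-maximal σB reporter signal, which then remains high. CCCP at 40 µM takes about 20 minutes and gives a passing peak. MPA is probably slower because it acts indirectly, by draining guanine nucleotides. After one hour, you could be ranking little more than noise.

Those figures come from one setup, and your species may sense energy stress differently. Use them to size a pilot, and let the pilot set the schedule.

1. Run dye at your working flow rate to measure its travel time. This can approach an hour at slow flow. Switch pumps that much ahead of the intended arrival, and call arrival time zero.
2. Load the cells and wait for steady exponential growth, allowing about 10–12 hours from stationary phase. Record several baseline frames.
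3. Supply MPA to all three isolates and acquire images every 10 minutes for no less than 10 hours. Run DMSO and untreated lanes alongside, since blue excitation light can itself activate σB in cells with a YtvA sensor.
4. For each isolate that rises above its controls, compute F = (mean signal − baseline)/(maximum − baseline). Find where F remains above about 0.9. Extend the run if the curve is still climbing.
5. Choose a window in which all responding isolates are level. Six to eight hours is a provisional guess. If a response turns out to be transient, report its peak separately.
6. Average four to six frames in that window for every lineage, and subtract its own baseline. Rank the isolates on these values across independent runs.
7. Record elongation, and recalculate without dying cells and crowded channels, which can create false peaks.
8. Check specificity with a sigB deletion if one is available.

If you try CCCP, pilot it separately and sample its early peak closely. It may need a higher concentration under flow than in flasks.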